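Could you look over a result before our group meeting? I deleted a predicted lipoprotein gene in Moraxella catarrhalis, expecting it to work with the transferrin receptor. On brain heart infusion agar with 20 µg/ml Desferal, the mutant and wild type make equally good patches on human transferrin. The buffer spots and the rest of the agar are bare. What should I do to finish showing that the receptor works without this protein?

Most people would add replicates on the same plates, but that cannot settle it. At 20 µg/ml, even cells lacking the essential receptor TbpA can grow like wild type, probably by capturing iron that transferrin releases. Your mutant could have a dead receptor pathway and look normal.

First get a tbpA deletion in your background. Run it beside wild type across 10–50 µg/ml Desferal, spreading 100 µl of log-phase cells at OD600 0.05 and spotting 5 µl of 50 mg/ml iron-loaded transferrin. Include buffer and non-host transferrin. Keep the concentrations at which the deletion fails while wild type thrives. That may be 30–50 µg/ml, but the guidance rests on one strain and medium, so trust your own plates.

Then retest your mutant at the bottom and top of that window, always beside the deletion. Do likewise for lactoferrin, calibrated separately with an lbpA deletion.

Normal growth throughout supports your claim. Failure only at the top, or a defect on both proteins, suggests an indirect contribution, which you should check by complementation and double mutants.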